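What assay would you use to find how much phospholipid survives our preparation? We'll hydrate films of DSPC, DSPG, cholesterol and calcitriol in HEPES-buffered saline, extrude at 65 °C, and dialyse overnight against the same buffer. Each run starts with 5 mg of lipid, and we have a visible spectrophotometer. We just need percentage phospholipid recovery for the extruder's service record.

Components that enter a process together needn't leave together, since purification can strip out one that is poorly held. That misleads whenever recovery of one is taken to represent another. Your DSPC vesicles, for instance, are likely to keep only about 2% of their calcitriol, probably owing to tight chain packing, whereas DOPC would keep about 60%.

However, your record concerns phospholipid alone, which you can measure directly. Calcitriol contains no phosphorus, so keeping or losing it cannot alter a phosphorus reading.

Use the standard Bartlett assay, which suits your phosphate-free buffer. Digest samples of the starting and finished suspensions, read them against phosphate standards, multiply by the respective suspension volumes, and report final over initial as a percentage.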